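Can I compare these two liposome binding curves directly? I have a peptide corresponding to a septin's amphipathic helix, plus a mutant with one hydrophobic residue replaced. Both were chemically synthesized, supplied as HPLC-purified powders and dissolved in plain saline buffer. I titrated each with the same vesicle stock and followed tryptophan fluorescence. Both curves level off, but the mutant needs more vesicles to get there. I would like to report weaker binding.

Yes, you can. Such comparisons become doubtful when proteins are purified from cells, because an amphipathic helix may bring host lipid along, leaving wild type and mutant with different starting loads. Your peptides were chemically synthesized and first encountered lipid during the titration, so there is nothing to extract or strip.

Subtract the vesicle-only background and fit each curve to ΔF = ΔFmax × L/(K + L), where L is the accessible lipid concentration, kept in large excess over peptide. Report the apparent K values with uncertainties from independent titrations. A larger K means weaker binding.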